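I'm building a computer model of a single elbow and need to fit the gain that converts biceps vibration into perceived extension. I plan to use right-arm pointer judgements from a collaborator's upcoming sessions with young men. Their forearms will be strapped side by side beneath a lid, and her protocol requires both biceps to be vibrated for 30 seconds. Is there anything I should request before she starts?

Ask her to swing the left forearm outward to a right angle with the right one, at the same elevation. When both lie hidden, still and parallel, the left vibrator reduces the right arm's illusion by about 2–3°, and using a pointer doesn't protect you. You would be fitting your single-elbow gain to an illusion roughly a fifth too small. Repositioning removes most of that influence while letting her run both vibrators. Fit the gain to the change between the unvibrated and 30-second judgements, both taken in the new posture.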